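Overnight culture of mouse intestine is meant to reveal which genes a stimulus switches on. The tissue is lifted out and its RNA extracted. By then, however, its absorptive villi have fallen into the medium, and they may carry all of the detectable response. The harvested wall appears indifferent.

Crystal violet staining is meant to measure bacterial films. Bound dye is dissolved in ethanol and the colour read, but a treated film may surrender less of its dye than a control. Replicates agree closely while a real increase goes unnoticed.

Although the mechanisms differ, both methods abandon material that holds signal, and can thereby flatten a difference between groups.

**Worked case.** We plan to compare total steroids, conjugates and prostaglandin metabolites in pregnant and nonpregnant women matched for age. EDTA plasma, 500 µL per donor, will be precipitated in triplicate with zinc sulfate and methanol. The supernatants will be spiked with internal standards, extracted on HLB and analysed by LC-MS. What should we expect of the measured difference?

The protein pellet stands where the shed villi and the stained film stood. It probably contains bound analytes, so both groups are liable to read low, however well the triplicates agree. Even an equal percentage loss would shrink the absolute difference. Pregnancy also raises steroid-binding proteins, so that group might lose a larger share, though this is only a suspicion.

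For plasma, the remedy comes before the separation. Brief proteinase K digestion improves recovery, whereas phosphoric acid can lower it, a contrast that neither analogy could predict. Add the standards to the plasma, followed by enzyme at 0.4 mg/mL and CaCl2 at 5 mM, and shake at 37 °C for 15 minutes. Precipitate with 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol, centrifuge, and dilute to 25% methanol for HLB. To learn whether the gain differs between groups, compare endogenous peak areas with and without digestion in both kinds of plasma.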